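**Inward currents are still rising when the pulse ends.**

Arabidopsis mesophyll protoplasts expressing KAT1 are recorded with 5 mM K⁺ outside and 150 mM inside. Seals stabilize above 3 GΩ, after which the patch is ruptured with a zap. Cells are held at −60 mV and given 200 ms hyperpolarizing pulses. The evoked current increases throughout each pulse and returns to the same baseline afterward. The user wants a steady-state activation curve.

The standard remedy is to keep the negative hold and lengthen the pulses. Its weakness appears in Arabidopsis leaf protoplasts that go whole-cell without first making a gigaseal, where negative holding often produces a mounting inward current and eventual cell loss. Such cells should settle, and rest between sweeps, at a command of 0 mV.

Here, however, a stable gigaseal preceded rupture, and the baseline recovers. The rise during each pulse is ordinary slow activation. Stay at −60 mV and proceed as follows.

1. Apply a small test step to measure capacitance, input resistance and access resistance. Set series resistance compensation.

2. Allow several minutes for the pipette solution to exchange with the cytoplasm.

3. Extend the pulses to one or two seconds. Inspect a moderately activating voltage, where opening is slow, and extend them further if there is still no plateau.

4. Step from −60 to −180 mV in 20 mV increments. End each step at one fixed tail voltage well away from reversal, such as −40 mV.

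5. Return to −60 mV until the channels have closed and the original baseline is restored.

6. Measure each tail just after the capacitive transient, subtracting the steady current that remains once it decays. Since all tails share one driving force, their amplitudes track the fraction of channels opened.

7. Correct the step voltages for the liquid junction potential. Fit I_tail = I_max/(1 + exp[zF(V − V½)/RT]), where I_max is the saturating tail, z is gating charge and V½ is half-activation voltage. If the tails do not approach saturation, report the midpoint as poorly constrained.

8. Repeat an early activating pulse and the access check to detect rundown or a clogging tip.

The problem is resolved when making the pulses longer no longer moves the fitted curve.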